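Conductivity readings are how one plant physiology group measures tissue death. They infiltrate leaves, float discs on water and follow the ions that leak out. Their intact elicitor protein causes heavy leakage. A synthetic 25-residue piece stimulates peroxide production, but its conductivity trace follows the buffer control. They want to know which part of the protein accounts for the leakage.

Measure leakage using segments fused to His-tagged maltose-binding protein, keeping free peptides for peroxide assays. Conductivity rises as dying cells release ions, and whether cells die can depend on a segment's format as well as its sequence. A flat peptide trace therefore cannot exclude that sequence, however sensitive the meter.

Compare the fused 25-mer, free 25-mer, identically purified carrier and full-length fusion at equal molarity, around 1 µM if that comfortably exceeds the protein's half-maximal dose. If only the two fusions cause leakage, continue trimming fusions. Include all four, since evidence beyond one elicitor family is lacking.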